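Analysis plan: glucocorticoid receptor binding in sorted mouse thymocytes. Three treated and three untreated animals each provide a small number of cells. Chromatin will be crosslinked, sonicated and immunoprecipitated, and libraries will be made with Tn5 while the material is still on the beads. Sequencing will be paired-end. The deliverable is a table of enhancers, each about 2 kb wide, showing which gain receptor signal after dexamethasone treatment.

We will count fragments across each whole enhancer, pooling both strands, and keep the Tn5 preparation as proposed. It is simple and suits the small cell numbers.

Library chemistry would need to change if we were locating binding sites from strand-specific 5′ ends. That calculation relies on sonicated fragments spanning the crosslink, so that forward ends lie to its left and reverse ends to its right. On-bead tagmentation can put both kinds of end on both sides and favor longer inserts. For such work, we would ligate adapters to the sonicated ends.

Our deliverable, however, is a count per 2 kb region. A fragment contributes equally whichever side of the receptor its ends fall on, so strand separation never enters the analysis.

We will therefore align read pairs, remove duplicates, confirm enrichment against a control, and normalize the counts. We will then test for treatment effects with animals as replicates, controlling the false discovery rate. All six libraries will be prepared identically, and results will be reported as enriched regions.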